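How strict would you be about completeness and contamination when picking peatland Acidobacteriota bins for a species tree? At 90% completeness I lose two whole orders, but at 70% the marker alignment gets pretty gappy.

I would use at least 70% completeness and at most 5% contamination, then filter on how much of the marker alignment each bin actually covers. Losing two orders is likely to hurt the tree more than the gaps will. Contamination deserves the strictness, because a foreign marker adds conflicting signal, whereas a missing one mostly costs resolution.

Estimate quality with CheckM2, screen for chimeras with GUNC, and dereplicate at 95% ANI, keeping the best bin per species. In well-sampled orders you can afford to keep only those above 90%. For the two vulnerable orders, aim for at least three representatives each, going down to 50 or 60% if a clean bin is the only way to represent a lineage. Check GTDB first, since it may have better genomes from those orders, and add a few isolate genomes and outgroups from neighbouring phyla.

Use a broad marker set such as bac120. Ribosomal proteins alone are risky in bins because they cluster, so one missing contig can remove most of them. Keep markers present in at least 70 to 80% of genomes, treat duplicated markers as missing, and trim each alignment with BMGE or trimAl. Then drop genomes with less than about half the remaining positions. Look through the single-gene trees for bins that jump between distant groups, and check that the two orders share plenty of markers with their likely relatives.

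Run IQ-TREE with partitioned model selection and 1,000 ultrafast bootstraps, and check the deep nodes under LG+C60+F+G, using PMSF if memory is tight. Build a second tree from only the bins above 90%. If the relationships among shared taxa agree and the two orders have support of 95 or more, report the inclusive tree, with the strict one as a supplement. If either order wanders, place its bins on the strict tree with EPA-ng and report the position as provisional.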